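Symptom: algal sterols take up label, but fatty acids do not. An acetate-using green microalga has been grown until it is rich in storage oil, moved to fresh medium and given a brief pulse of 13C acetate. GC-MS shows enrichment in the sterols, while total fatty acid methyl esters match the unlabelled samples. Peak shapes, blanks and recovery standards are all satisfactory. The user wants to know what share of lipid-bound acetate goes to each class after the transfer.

Likely cause: Stored oil may be diluting newly made fatty acids below the detection limit. For a given input, excess 13C falls in proportion to pool size, while natural background and its scatter remain. A large oil reserve says nothing about the current synthesis rate, so neither abundance nor enrichment gives the split.

Diagnosis: Measure the carbon in each lipid class and obtain a separate estimate of tracer incorporation. Expected excess is tracer carbon divided by pool carbon. For example, 10 nmol of tracer carbon in 20,000 nmol adds just 0.05 percentage points. If your value is near the variability of unlabelled samples, change to 14C, whose natural level is negligible.

Remedy:

1. Suspend roughly 10^8 cells in 5 ml of medium containing 4 mM acetate and 10 µCi of [1-14C]acetate. The 16-hour incubation used for protozoa is not validated for algae, so match your pulse length and check that incorporation is linear. Keep light and other nutrients fixed, and trap any radioactive carbon dioxide.
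2. Extract the lipids, then transesterify in methanol and sulfuric acid (40:1) for one hour at 80°C.
3. Separate sterols from methyl esters by TLC and measure dpm in each band, correcting for quenching by pigments.
4. Calculate nmol incorporated as band dpm ÷ medium dpm per nmol of total acetate. Normalise to hours and cell count, then compare the classes.
5. Identify the sterols being made from matching 13C cultures, examining each separately. Their labelling also verifies acetate uptake.

Reporting: Enter the flat result as below detection. Do not multiply a nonsignificant excess by the oil content. Use the minimum detectable excess to calculate a maximum incorporation, and check whether the radiolabel value falls beneath it. If it does not, look for causes besides dilution.

Limits: Counts reflect retained acetate and miss photosynthetic carbon and pathway losses. A longer pulse or more sensitive isotopologue analysis may also reveal labelling.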